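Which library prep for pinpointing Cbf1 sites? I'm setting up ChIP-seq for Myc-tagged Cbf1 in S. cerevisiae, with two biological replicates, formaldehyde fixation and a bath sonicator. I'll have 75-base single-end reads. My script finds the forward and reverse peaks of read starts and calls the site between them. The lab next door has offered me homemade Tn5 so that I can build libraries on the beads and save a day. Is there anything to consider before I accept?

Use adapter ligation for this job. Your script needs forward 5′ ends left of the site and reverse ends right, and ligation gives you that. In crosslinked, sonicated yeast chromatin, on-bead tagmentation puts many ends on the wrong side. It also yields more long inserts and pulls ends toward sequences Tn5 prefers. The mixing is known mainly from Ume6, and Abf1 and Reb1 look similar, so expect it for Cbf1. The size of the resulting coordinate error is an open question, but the loss of end resolution is clear.

Here is what I'd do:

1. Sonicate to 100–500 bp and immunoprecipitate.
2. Ligate adapters to the sonicated ends using a standard ChIP-seq protocol.
3. Plot 5′ ends by strand around strong, isolated Cbf1 motifs. View both 200 bp and 2 kb, because a tight window conceals broad shoulders.
4. Move each strand inward by half the forward-to-reverse peak distance and take the summit. For peaks 120 bp apart, that means 60 bp each.

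Buying commercial Tn5 would shrink the shoulders only somewhat and leave the sequence bias. Using more enzyme barely helps.

If saving that day matters for many future samples, split each of your duplicate sonicated ChIPs between the two preps, with matched size selection and depth. Around strong, isolated motifs, subtract background and calculate:

wrong-side fraction = (forward ends right of the motif + reverse ends left of it) / all ends in the window

If tagmentation is consistently higher, stay with ligation. If both are similarly low, you can use tagmentation to locate sites. If both are high, look at background, clustered sites and read handling. This test detects mixing, but it won't tell you the cause or rule out sequence bias.

Should you need near-base positions, go to ChIP-exo 5.0. For the experiment you describe, spend the extra day and ligate.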